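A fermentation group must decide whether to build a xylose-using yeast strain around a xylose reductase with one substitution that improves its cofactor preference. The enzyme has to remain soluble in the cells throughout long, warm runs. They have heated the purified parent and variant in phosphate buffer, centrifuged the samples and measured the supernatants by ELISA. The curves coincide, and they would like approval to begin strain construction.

The enzyme was tested in dilute solution but must work in cytoplasm containing hundreds of grams of macromolecules per litre. To see why that matters, follow the signal.

Antigen leaves the supernatant when molecules partly unfold and then associate. The midpoint of that loss, T50, therefore reflects both processes. Neighbouring macromolecules restrict the available space, favouring association and altering folding pathways. A substitution that costs nothing detectable in buffer can thus be costly under crowding.

Let the parent's midpoint in buffer be P. Let the substitution shift it by m, a crowder shift both proteins by c, and the combination add a further shift x. The four midpoints are then as follows.

| Medium | Parent | Variant |
|---|---|---|
| Buffer | P | P + m |
| Crowder | P + c | P + m + c + x |

The existing curves show that m is near zero but say nothing about x. Adding crowder to the variant alone would confuse x with c. With all four, and ΔT50 defined as variant minus parent, we obtain:

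x = ΔT50(crowder) − ΔT50(buffer).

The experiment follows directly.

1. Bring each enzyme to 1 mg/ml in phosphate-buffered saline, pH 7.4, with 0.1% polyethylene glycol, which is too little to crowd.
2. Add three volumes of that buffer, with or without 40% (w/v) Ficoll 70.
3. Pilot 37–70°C. Then heat all four combinations together for two hours, in triplicate, every 2°C around each transition. Keep matched controls at 4°C.
4. Chill, dilute to a common low Ficoll concentration and spin at 10,000 × g for 20 minutes.
5. Run a polyclonal ELISA on the supernatants with matched standards, dividing each reading by its own control.
6. Fit the midpoints and calculate both ΔT50 values and x, with confidence intervals.

A clearly negative x is a reason to reconsider the variant before construction. Evidence for such hidden defects is limited, and Ficoll only approximates cytoplasm, so also check activity at fermentation temperature.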